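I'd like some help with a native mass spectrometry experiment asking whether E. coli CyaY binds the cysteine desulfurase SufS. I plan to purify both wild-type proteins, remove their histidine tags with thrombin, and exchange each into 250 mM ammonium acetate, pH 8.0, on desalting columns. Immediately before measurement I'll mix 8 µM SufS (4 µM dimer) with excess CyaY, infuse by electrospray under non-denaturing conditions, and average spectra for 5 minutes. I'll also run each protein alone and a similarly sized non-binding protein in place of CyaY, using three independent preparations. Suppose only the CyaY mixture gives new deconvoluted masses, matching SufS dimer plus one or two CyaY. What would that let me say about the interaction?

The spectrum reports the masses of whatever stays together through electrospray, so I first ask whether these peaks could appear without binding in solution. Excess CyaY can share a droplet with SufS and stick as it dries, giving one or two adducts. But a similarly sized non-binder at the same concentration should do that too, and it gives none. That makes chance association unlikely.

Could disulfides be joining the proteins? Both contain cysteine, pH 8 permits oxidation, and the 2 Da loss would be invisible at this mass. However, the catalytic cysteine of SufS is fairly sheltered, and the proteins meet at micromolar concentrations for only minutes, without added oxidant. Substantial cross-linking is improbable, especially if CyaY alone shows no covalent dimer. Release of intact CyaY on collisional activation would be an easy confirmation.

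I would therefore say that CyaY binds the SufS dimer directly in vitro, forming complexes with one or two CyaY per dimer, consistent with one site per subunit. The masses account for the complexes without a bridging protein, and the tags are gone. I would need a titration to estimate affinity, and further experiments to locate the site or establish a role in cells.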